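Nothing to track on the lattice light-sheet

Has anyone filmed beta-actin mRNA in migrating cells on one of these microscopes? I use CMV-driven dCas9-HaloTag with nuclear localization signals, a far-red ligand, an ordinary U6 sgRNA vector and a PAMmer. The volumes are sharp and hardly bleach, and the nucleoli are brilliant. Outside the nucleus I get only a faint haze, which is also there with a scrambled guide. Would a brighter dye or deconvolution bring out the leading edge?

Accepted answer: Neither can reveal RNA that the protein never bound. Brilliant nucleoli suggest that most of your dCas9 has no sgRNA, because CMV expression can swamp the output of a single U6 promoter.

Rebuild the vector with three to six tandem sgRNA units. Reuse your spacer, but give every unit a separate promoter, scaffold and terminator. Ideally, also make dCas9 inducible and turn it down, since surplus protein contributes to the haze. Then repeat with the PAMmer. Evidence across cell types is thin, so compare copy numbers in yours, each beside its scrambled counterpart.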